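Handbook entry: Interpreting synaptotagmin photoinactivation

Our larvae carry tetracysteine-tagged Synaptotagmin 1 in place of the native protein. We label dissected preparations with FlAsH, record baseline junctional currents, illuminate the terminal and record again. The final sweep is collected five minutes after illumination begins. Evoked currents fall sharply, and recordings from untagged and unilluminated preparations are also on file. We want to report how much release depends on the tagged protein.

When a release protein is knocked down for days, its partners' mRNA and protein can fall too, and they must be measured before the phenotype is assigned. Here the experiment ends within five minutes, too soon for altered expression to appreciably deplete synaptic proteins. Use the standard analysis without a partner expression panel.

1. Confirm that baseline currents and recording quality were stable, because a deteriorating preparation also gives smaller responses.

2. Inspect untagged preparations given the same dye and light, since these reveal nonspecific photodamage.

3. Inspect labeled, unilluminated preparations over the same interval, since these show ordinary rundown.

4. Calculate 1 − (mean amplitude after illumination / mean baseline amplitude) for each terminal. Using its own baseline removes differences in starting strength.

5. Compare this fractional loss with the controls and give a confidence interval. Count larvae as replicates, because sweeps from one animal are not independent.

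6. If the controls hold steady, attribute the reduction to acute inactivation of Synaptotagmin 1.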